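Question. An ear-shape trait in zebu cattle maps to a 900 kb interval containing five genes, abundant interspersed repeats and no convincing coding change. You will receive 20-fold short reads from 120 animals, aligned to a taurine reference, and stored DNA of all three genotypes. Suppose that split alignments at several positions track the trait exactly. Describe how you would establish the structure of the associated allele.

Model answer. The evidence is indirect, since it shows where fragments fit best in a genome that may not include their source. Fragments of an absent segment can be assigned to any sufficiently similar repeat, with clipping at the limit of the resemblance. Only carriers have such fragments, so a false site can be as precise and as well associated as a true one.

Here zebu sequence missing from the taurine assembly would supply the fragments, and the interval's repeats would receive them. Joining the positions could turn one modest insertion into a large rearrangement involving the wrong genes.

No cluster should therefore be called a breakpoint until verified. I would list them all, with mate and supplementary positions, and search both portions of the reads against the genome. I would then span each site by long-range PCR from cleanly aligned flanks and sequence the products with long reads. Opposite homozygotes are best, because in a heterozygote the shorter allele can outcompete the longer and make an altered site look normal.

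Next I would make a consensus of the new allele, correct it with short reads, and splice it in where its flanks indicate, adjusting the junctions until carrier reads cross unclipped. Finally I would remap all 120 animals. If the structure is complete, noncarriers should show a deletion of any added sequence, and every original cluster should be gone, including the distant ones.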